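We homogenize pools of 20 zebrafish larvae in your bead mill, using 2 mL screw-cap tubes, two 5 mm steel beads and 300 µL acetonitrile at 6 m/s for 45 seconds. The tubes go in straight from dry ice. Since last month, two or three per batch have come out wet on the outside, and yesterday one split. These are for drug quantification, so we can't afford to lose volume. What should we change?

Most likely the tubes are cracking because polypropylene is brittle at dry ice temperature, and two 5 mm steel beads at 6 m/s hit far harder than larvae require. I would make these changes:

1. Replace the steel with about 200 mg of 1.4 mm ceramic beads. If you must keep steel, try two or three 2.4 mm beads.
2. Move the tubes to wet ice for five minutes with the acetonitrile and internal standard added, so the plastic warms while the sample stays cold.
3. Run two 20 second cycles at 4 to 5 m/s, with a minute on ice between them. Add a cycle if tissue remains.
4. Use reinforced tubes with O-ring caps, and check the caps after warming, since cold seals can leak.

Because this began last month, check whether the tube or cap lot changed. Run ten solvent-only tubes under the new conditions, weighing them dry and at room temperature before and after. A 2.4 mg loss is about 1% of your volume. Leaks at the threads implicate the caps, while cracks call for another tube lot. If failures follow particular positions, stop and have the holder inspected.

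Compare drug recovery on a few dosed pools before switching. Repeat any samples that leaked, since internal standard only corrects losses after it has equilibrated with the tissue.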